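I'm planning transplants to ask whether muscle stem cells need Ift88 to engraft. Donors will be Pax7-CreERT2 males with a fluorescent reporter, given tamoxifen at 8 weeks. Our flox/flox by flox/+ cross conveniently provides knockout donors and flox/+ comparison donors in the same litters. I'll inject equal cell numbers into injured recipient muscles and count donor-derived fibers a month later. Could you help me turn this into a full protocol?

Change the cross first, because it produces no +/+ donors. In males like yours, stem cells left with one Ift88 copy have ciliation between wild type and knockout. Strength recovery in the two weeks after gastrocnemius notexin injury is also intermediate. You would be comparing full loss with partial loss. Whether engraftment suffers with one copy is an open question, but if it does, your comparison will understate the knockout effect.

1. Cross flox/+ with flox/+, arranging for all donors to carry the same Cre and reporter dosage. Expect about a quarter of the Cre-positive males to be +/+ and a quarter flox/flox.
2. Give all three genotypes the same tamoxifen course. Cre-positive +/+ littermates are the control donors, since they share the driver and drug exposure while keeping both copies.
3. Isolate uninjured myofibers from at least four mice per genotype. Stain for PAX7 and detyrosinated tubulin, score stem cell ciliation blind, and compare per-mouse values. Clear loss in flox/flox relative to +/+ confirms the deletion. Note where flox/+ sits.
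4. Sort each donor separately. Once flox/+ and +/+ cells share a tube, your fiber counts cannot tell them apart.
5. Randomize recipients, inject equal numbers of viable cells, and balance genotypes across transplant days.
6. Count donor-derived fibers blind, and average recipients that share a donor, so that the donor is your replicate.
7. Compare knockout with +/+ as the main result, and show heterozygotes as a partial-loss group.

To justify pooling, you would need heterozygotes to match +/+ closely in both ciliation and engraftment, and you should expect them to fall short on ciliation. If recipients are scarce, drop the heterozygote transplants and keep the +/+ donors.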